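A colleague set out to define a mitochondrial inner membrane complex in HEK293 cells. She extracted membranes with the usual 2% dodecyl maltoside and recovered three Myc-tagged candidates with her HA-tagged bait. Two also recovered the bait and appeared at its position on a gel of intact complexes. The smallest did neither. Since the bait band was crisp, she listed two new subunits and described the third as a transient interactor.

The third assignment is premature. Its failed reverse pull-down is uninformative, as authentic subunits can behave that way. Its absence from the gel could reflect the extraction, because 2% dodecyl maltoside can dislodge a subunit and leave the remainder running as a crisp band.

She should divide one membrane preparation and solubilize portions at, for example, 2%, 1%, 0.5%, 0.2%, 0.08% and 0.04%, keeping protein concentration constant. Each should go on native PAGE for HA and Myc blots. Untagged HEK293 extracts belong alongside, since anti-HA can itself yield a convincing high-mass band. Her two accepted candidates need that control as well.

If the small protein reproducibly joins the bait under milder conditions, that and its specific forward recovery justify membership. If it never does, she can report association and consider tagging its opposite terminus. Neither step, nor exclusion, should precede the titration.

Reports conflict on the concentration at which subunits come off, and some complexes may not behave this way, so she must find the range with her own membranes.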